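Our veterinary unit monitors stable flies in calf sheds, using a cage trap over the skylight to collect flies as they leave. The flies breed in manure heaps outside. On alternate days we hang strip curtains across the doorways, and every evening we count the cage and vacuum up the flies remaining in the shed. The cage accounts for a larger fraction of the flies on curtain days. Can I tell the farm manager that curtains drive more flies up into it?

Best answer: Those doorways are also how the flies get in. A curtain meant to stop departures may cut arrivals, and the cage's fraction rises whenever the vacuum count falls proportionally more than the cage count. It could look better while collecting fewer flies.

Go back to the daily numbers. Estimate curtain-to-no-curtain ratios for the cage, the vacuum sample and both combined, with confidence intervals, using a count model that accounts for shed and day-to-day variation. The cage ratio is what answers the manager's question. To see where the larger fraction came from, divide the pooled cage ratio by the pooled vacuum ratio, which gives the fraction's odds ratio.

A bigger cage catch with a steady or growing total makes your explanation plausible. If the cage catch is similar or smaller and the vacuum count is down, say that fewer flies were found in the shed, perhaps because fewer entered, and that extra trapping is unproven.

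The evidence behind this caution comes from mosquito huts and is limited and inconsistent across labs, so test it against your shed records.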